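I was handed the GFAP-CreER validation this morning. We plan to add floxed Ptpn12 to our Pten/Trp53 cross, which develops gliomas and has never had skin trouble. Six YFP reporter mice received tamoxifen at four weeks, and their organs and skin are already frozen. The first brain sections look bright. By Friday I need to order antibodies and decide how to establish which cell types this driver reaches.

Normally I would stain for lineages known to express GFAP, but that panel cannot recognize endothelium. At least one GFAP-CreER line hits a few skin endothelial cells, enough for angiosarcoma in almost every mouse once Ptpn12 is lost alongside Pten and Trp53. The double deletion leaves skin vessels looking normal, so our history cannot reassure me. To check our line, I'll add CD31 everywhere, starting with skin, find the vessels, and score their lining for YFP by confocal. Excluding 0.1% labeling takes about 3,000 endothelial cells per site, across mice, with none positive.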